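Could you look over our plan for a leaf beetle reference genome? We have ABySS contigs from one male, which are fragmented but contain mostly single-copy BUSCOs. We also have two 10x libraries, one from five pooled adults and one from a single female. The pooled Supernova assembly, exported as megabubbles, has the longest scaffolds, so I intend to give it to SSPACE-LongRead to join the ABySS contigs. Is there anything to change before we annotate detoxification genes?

Change the guide. Megabubbles output contains both haplotypes of phased regions, and scaffolding can install them as separate loci however clean your contigs are. Pooling probably makes this worse. Expect many or most complete BUSCOs to become falsely duplicated, along with your detoxification genes. That magnitude rests on limited evidence, so run BUSCO before and after joining.

1. Export the female's assembly in pseudohap2 style and take only one of the two files. Re-exporting the pool is an untested remedy.
2. Check that file for leftover allelic copies. Look for duplicated BUSCOs and regions at half the usual read depth, and see whether its length, excluding scaffolds under 250 bp, exceeds a k-mer estimate from her reads.
3. If these point to haplotigs, run Purge Haplotigs and recheck, including completeness.
4. Scaffold with the checked file, then repeat BUSCO on the scaffolds and on the annotation, using one isoform per locus.

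Keep duplicates that read depth supports, since those may be real expansions.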